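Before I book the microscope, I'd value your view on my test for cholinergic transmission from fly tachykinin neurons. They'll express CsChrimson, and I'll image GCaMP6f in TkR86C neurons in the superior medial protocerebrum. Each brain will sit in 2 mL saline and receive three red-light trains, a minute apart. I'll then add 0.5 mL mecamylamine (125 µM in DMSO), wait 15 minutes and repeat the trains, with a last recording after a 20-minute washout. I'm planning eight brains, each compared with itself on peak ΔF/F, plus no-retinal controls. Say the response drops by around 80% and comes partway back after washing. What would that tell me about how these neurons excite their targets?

Let me work through the bath first. Adding 0.5 mL to 2 mL gives 25 µM mecamylamine, a reasonable dose for blocking nicotinic receptors. Could the response fall without the drug doing anything? Simple rundown wouldn't usually reverse on washing, but the addition also makes the bath 20% DMSO. That's roughly 2.8 M, enough to cause severe osmotic stress and disturb membranes and excitability over 15 minutes. It could easily produce an 80% drop with partial recovery by itself. Comparing each brain with itself won't help, since drug and solvent arrive and leave together, and the no-retinal controls only test whether the response needs functional CsChrimson.

Mecamylamine hydrochloride is water-soluble, so I'd make the 125 µM solution in saline and run saline-only additions on the same schedule. A reversible drop specific to the drug would then support excitation through nicotinic receptors, though not necessarily a direct connection.

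As written, the result wouldn't tell you whether transmission is cholinergic, so change the solvent before you book.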